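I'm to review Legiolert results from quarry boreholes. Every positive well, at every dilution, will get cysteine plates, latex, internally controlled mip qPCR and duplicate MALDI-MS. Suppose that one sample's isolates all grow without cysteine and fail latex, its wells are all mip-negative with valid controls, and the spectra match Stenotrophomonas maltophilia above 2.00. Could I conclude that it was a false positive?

PCR inhibition is the obvious worry, but valid internal controls would dispose of that.

What gives me pause is rejecting something for lacking the customary traits, since real exceptions get lost that way. A genome variant caller can drop a true deletion because its read depth misses a preset limit. Similarly, some Legionella pneumophila grow sparsely without cysteine and fail latex, so those two results alone would leave typical colonies presumptive.

But that loss requires the rule to eliminate candidates before anything independent examines them. Here it eliminates nothing. Every positive well reaches two species-level methods, both of which recognise those atypical isolates. Neither would have found L. pneumophila, and one would have named an organism known to cross-react in the trays.

So yes, I would report a false positive, note S. maltophilia, and close the sample without further testing.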